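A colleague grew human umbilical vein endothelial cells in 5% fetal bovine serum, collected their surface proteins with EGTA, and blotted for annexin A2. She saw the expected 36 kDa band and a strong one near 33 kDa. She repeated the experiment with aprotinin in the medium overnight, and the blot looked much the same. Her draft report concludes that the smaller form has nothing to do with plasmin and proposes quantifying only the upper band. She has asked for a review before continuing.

The usual approach is to block plasmin and see whether the lower band disappears, but this test fails when two enzymes make fragments of almost equal size. In endothelial cultures with serum, much of the 33 kDa form can come from a chymotrypsin-like activity. Plasmin is thought to cut about five residues away, so blocking either enzyme leaves the other at work. Her blot does not exclude plasmin, and the upper band alone would undercount surface protein.

I recommend repeating the experiment as follows.

1. Prepare unstripped wells and wells stripped for 20 minutes at 4°C with 10 mM EGTA in calcium- and magnesium-free Hank's solution. Plasmin's share is easier to see on newly displayed protein.
2. Give each set four treatments in the usual medium: no inhibitor, 30 µM chymostatin, 0.66 µM α2-antiplasmin, and, most importantly, both together. Add them at the start, using fresh chymostatin because it decays in water, and incubate for up to 24 hours.
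3. Save the medium and elute with EGTA. Resolve 30–36 kDa well and probe with a C-terminal antibody, using lysate of stripped cells to mark full length.
4. Examine position and sharpness as well as intensity. A fragment that shifts or sharpens suggests that another protease is still active. Protection has worked when only a trace remains below 36 kDa.
5. Test the serum and supplement with a chromogenic chymotrypsin substrate, taking even weak activity seriously.
6. Clear the medium at 2,000×g for 5 minutes, pellet membranes at 17,000×g for 30 minutes, and blot them. Plasmin inhibition can increase release of membrane-bound annexin A2.

This advice rests on qualitative evidence from one endothelial line. The cut sites are inferred, and the chymotrypsin-like enzyme is unidentified, though it probably comes from serum. She should repeat the four treatments whenever she changes cells, serum lot or medium.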